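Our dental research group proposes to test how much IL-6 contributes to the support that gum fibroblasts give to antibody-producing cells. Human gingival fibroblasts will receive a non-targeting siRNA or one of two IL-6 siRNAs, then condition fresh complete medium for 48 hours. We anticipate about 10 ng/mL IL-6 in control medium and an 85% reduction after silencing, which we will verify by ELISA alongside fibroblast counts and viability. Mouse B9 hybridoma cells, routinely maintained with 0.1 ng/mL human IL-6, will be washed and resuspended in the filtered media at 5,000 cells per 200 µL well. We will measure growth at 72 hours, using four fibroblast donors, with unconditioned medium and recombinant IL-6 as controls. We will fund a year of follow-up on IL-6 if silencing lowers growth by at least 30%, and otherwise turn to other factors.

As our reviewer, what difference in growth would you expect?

An 85% reduction from 10 ng/mL leaves 1.5 ng/mL of IL-6, which is fifteen times the concentration on which the applicants maintain their B9 cells. These cells respond to a few picograms per millilitre, and their maintenance dose is likely to be at or near the top of the response curve. Because they will be resuspended in undiluted conditioned medium, both control and silenced media should saturate them.

The comparison could still work if most of the residual IL-6 disappeared before or during the assay. However, each silenced well would start with about 300 pg, against 20 pg at the maintenance dose. More than 90% would have to be lost merely to reach a level that already supports routine growth. Uptake by a culture starting at 5,000 cells is unlikely to achieve that, and the protein in complete medium should limit adsorption to the filter and plastic. IL-6 should also be stable enough over 72 hours, since it sustains these cells between ordinary passages.

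Other concerns are reasonably covered. Washing removes maintenance IL-6, conditioning in fresh medium limits carryover of transfection reagent, and two siRNAs with fibroblast counts help expose toxicity or unintended silencing. None of these addresses saturation. The ELISA could confirm excellent knockdown, and all four donors could agree, while the growth assay remained unable to register the change.

I therefore expect little or no difference in growth, well short of 30%, even if IL-6 provides all of the fibroblasts' support. I am quite confident of this. As written, the funding rule risks abandoning IL-6 for a reason unrelated to its contribution. Conversely, B9 cells are unusually dependent on IL-6, so even a positive result would have limited reach for human plasma cells.

I would support the work once the comparison is made across serial dilutions of each medium, from undiluted to about 1 in 10,000, alongside a full recombinant IL-6 curve. If IL-6 dominates, silenced medium should need to be roughly six to seven times more concentrated to give the same half-maximal growth. The funding decision should rest on that shift in potency.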